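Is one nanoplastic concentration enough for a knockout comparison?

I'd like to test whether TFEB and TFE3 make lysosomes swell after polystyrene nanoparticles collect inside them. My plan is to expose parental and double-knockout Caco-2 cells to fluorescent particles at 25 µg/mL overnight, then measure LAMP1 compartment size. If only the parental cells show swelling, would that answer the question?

Not by itself. Fibroblasts missing both genes can be spared by an oxidized lipid while showing no cholesterol gain. If poor entry is what spares them, your particles could mislead you similarly. Reports on uptake conflict between labs, so check your Caco-2 pair.

Measure internal particle fluorescence per milligram of protein, minus vehicle background, excluding particles stuck to the surface. Should the knockout contain less, try raising its concentration until the contents overlap, and compare swelling there. Keep the single concentration only if both lines hold similar amounts.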